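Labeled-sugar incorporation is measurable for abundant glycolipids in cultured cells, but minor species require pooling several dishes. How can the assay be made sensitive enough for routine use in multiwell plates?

The biggest gain usually comes from getting more of each well into a targeted LC-MS/MS measurement. Injecting 2 µL from 100 µL uses only 2% of the sample, whereas 5 µL from 20 µL delivers over twelve times as much, which may replace pooling by itself. I'd establish the assay in 6-well plates, then scale down to 12 or 24 wells.

Keep handling minimal. Wash with cold ammonium acetate at about 150 mM, extract twice in the well with methanol or isopropanol containing internal standards, and dry in tapered glass inserts. Avoid chloroform in polystyrene plates, and phase splits that lose gangliosides to the aqueous layer. If concentrating increases suppression, remove glycerophospholipids with 0.1 M methanolic KOH for two hours at 37 °C, then neutralize and desalt on a low-elution-volume reversed-phase plate. Skip the base if O-acetylated species matter.

Use scheduled MRM on a triple quadrupole, restricted to two or three acyl species per class. Moving from a 2.1 mm column to 0.3 mm at 5 to 10 µL/min often gains severalfold, though larger injections will need trapping. Nanoflow can give more but is harder to keep routine.

Next, raise the amount of labeled lipid. Try 2.5 mM 13C6-galactose in regular medium with 25 mM glucose. The signal stays in a few peaks spaced 6 Da apart, but include +12 for LacCer and GM3, since their glucose residue labels too. Cutting glucose to avoid diluting the tracer can sharply lower labeling in fibroblasts, probably because synthesis slows. Other cells may differ, so compare 5 and 25 mM by labeled amount per mg protein as well as labeled fraction. Lengthen the pulse only while incorporation stays roughly linear if you want rates, and avoid glucose starvation, which changes glycosylation.

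To find the smallest workable well, extract a dilution series from about a million labeled cells down to 30,000, alongside unlabeled controls. Require a CV below 20% for your weakest labeled peak. Spiking standard before and after extraction, and into solvent, will show whether losses or suppression are limiting.

For species that remain too faint, release the glycans with endoglycoceramidase and tag them with procainamide. You lose ceramide information, but all acyl variants merge into one better-ionizing signal. If class totals suffice, tritiated galactose with HPTLC is a sensitive fallback.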